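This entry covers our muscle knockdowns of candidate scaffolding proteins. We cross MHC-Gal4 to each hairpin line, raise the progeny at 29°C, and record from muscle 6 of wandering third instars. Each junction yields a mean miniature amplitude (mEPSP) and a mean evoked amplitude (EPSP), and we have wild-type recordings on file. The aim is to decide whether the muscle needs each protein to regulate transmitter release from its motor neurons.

1. Compare every knockdown with larvae carrying one copy of the driver and a neutral hairpin. Near 30°C, a driver alone can cut quantal size by about a third and increase release by about half.
2. Raise wild-type and hairpin-only larvae beside them. Against wild type, the driver control reveals existing compensation, and hairpin-only larvae reveal leak or insertion effects.
3. Calculate quantal content as EPSP/mEPSP for each junction. Keep candidates that differ from the driver control even when they match wild type, because losing compensation can produce exactly that match.
4. Divide quantal size and content by the driver values to get m and q. If m falls, q near 1/m means full compensation, since the EPSP is preserved. Values between 1 and 1/m mean partial compensation, and 1 or less means none was added.
5. Repeat failures at 25°C, because heat can disable compensation. Confirm knockdown, since cooling weakens Gal4, and check that a comparable receptor impairment is compensated.
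6. Rely on your own control values, since these driver effects rest on limited evidence that does not cover RNAi.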